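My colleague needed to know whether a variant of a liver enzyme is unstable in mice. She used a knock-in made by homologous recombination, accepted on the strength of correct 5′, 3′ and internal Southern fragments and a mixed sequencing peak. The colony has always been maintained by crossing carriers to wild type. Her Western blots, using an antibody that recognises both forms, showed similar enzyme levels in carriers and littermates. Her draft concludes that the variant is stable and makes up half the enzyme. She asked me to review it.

The draft could be crediting the variant with protein made by a normal gene. Its reasoning requires carriers to have just one normal copy. Targeting can, however, create a tandem duplication that extends beyond the probed fragments and retains a second one. The blots and trace would still look right, because the untargeted chromosome already contributes normal sequence. Total enzyme could then look normal even if the variant were rapidly degraded. The frequency of such duplications is unknown, so I recommend testing the line as follows.

1. Count copies in stored DNA before anything else. Use digital PCR for a shared sequence near the variant and an unlinked reference. Calculate 2 × (carrier target/reference) ÷ (wild-type target/reference). Replacement predicts two copies, with equal normal and mutant counts. A retained copy predicts three, at 2:1. Sanger peak heights cannot decide this.

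2. Breed homozygotes, or cross to a distinguishable null. Normal sequence should disappear. Confirm intercross genotypes by dosage, since duplicated homozygotes resemble heterozygotes.

3. If either result is abnormal, sequence the genome, ideally from a homozygote. A duplication predicts doubled depth and about half mutant reads. Use depth boundaries and junction reads to establish its extent and orientation, and list any other genes inside it, including intronic ones.

4. In that event, also determine which copy is mutant. Choose a rare restriction site unique to the engineered copy, predict the fragments for each order, and compare them with a pulsed-field Southern blot.

5. Measure what the allele makes in homozygous or knock-in/null liver. Sequence the cDNA and use targeted mass spectrometry with labelled normal and mutant peptides. Repeat the peptide measurement in carriers to obtain the fraction she wants, since equal transcripts need not yield equal protein.

For now, her data show that the variant is present, the fragments fit correct targeting, and total enzyme is similar. The stability claim should wait.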